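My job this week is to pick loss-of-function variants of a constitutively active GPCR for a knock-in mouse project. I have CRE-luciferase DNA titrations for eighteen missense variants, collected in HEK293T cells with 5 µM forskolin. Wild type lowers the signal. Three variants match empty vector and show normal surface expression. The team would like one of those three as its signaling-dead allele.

Before anyone orders mice, I have to ask what else could match vector. Wild-type suppression only tells me that inhibition wins here. If there is Gs activity underneath, a mutation that merely weakens Gi could leave the two balanced across the whole titration. We would be breeding an animal whose receptor still signals.

I'll calibrate forskolin and retest wild type and the three candidates, starting at 0, 5 and 50 µM. Each value gets divided by its own vector control, with the same cells, DNA total and treatment. Leaving forskolin out should favor residual Gs, and the high dose should favor residual Gi.

Then I'll take away each side. A dose-dependent rise above vector under pertussis toxin disqualifies a candidate. So does suppression in Gαs/olf knockout cells, run beside parental cells with an adequate forskolin window. I need constitutive Gs and Gi controls in both tests.

I'll nominate only a variant that stays flat everywhere and in dissociation BRET. Even then, “signaling-dead” overstates it, because I haven't examined ligands, Gq, G12/13 or mouse tissue.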